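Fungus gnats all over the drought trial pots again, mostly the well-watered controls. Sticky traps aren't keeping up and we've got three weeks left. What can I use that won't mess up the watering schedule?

Use Bti (Bacillus thuringiensis israelensis, sold as Gnatrol among others) in the water you're already giving. It kills the larvae, which the traps miss, and adds no extra volume.

1. Mix it fresh at the label rate for heavy infestations and apply every five to seven days until harvest. Give every pot the same dose in a small volume that fits within the drought ration, then make up each pot's allocation with plain water.

2. If the drought pots get no water at all, treat just the controls and record it. Few larvae survive in dry compost, and Bti is unlikely to affect the plants.

3. Lay fresh yellow traps flat at pot height, empty the saucers and clear wet debris under the benches. Expect adults to linger for a week or two, as Bti doesn't kill them or the pupae.

If you can't get Bti, Steinernema feltiae nematodes at about 500,000 per square metre also go in with a scheduled watering, though they only work well in moist pots. Avoid adding sand or grit now, because it changes evaporation and pot weights.

To check progress, leave potato slices on a few pots for 48 hours and count the larvae underneath each week. Look at the control roots at harvest too, since larval feeding could shrink your apparent drought effect.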